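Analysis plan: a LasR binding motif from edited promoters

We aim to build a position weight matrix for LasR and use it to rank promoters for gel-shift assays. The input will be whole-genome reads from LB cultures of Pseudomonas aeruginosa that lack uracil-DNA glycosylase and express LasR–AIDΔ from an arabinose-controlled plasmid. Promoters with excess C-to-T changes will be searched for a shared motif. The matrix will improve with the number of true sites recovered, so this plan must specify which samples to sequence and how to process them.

**Samples.** The matrix will be built from cells collected 24 h after induction. This choice governs everything downstream, because a promoter enters the motif search only if its editing clears background. Prolonging induction might seem a way to recover more sites, given that edits are heritable. In this system, however, bulk editing at target promoters peaks at about 24 h and then diminishes as induction and passaging continue. A late harvest would risk losing weakly edited promoters and leave the matrix resting on fewer sites.

**Cultures.** Three independent cultures will be grown in LB with plasmid selection and induced at an OD600 of 1.0 with 0.4% arabinose and 20 μM 3OC12-HSL. They will be shaken at 37 °C, diluted fivefold into fresh inducing medium at 12 h, and pelleted after the second 12 h round. Cultures expressing the deaminase alone will be handled identically.

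**Quality check.** Before making libraries, we will confirm editing by Sanger sequencing of bulk PCR products from two or three known, detectably edited targets. Any culture that fails will be repeated from the start, without added passages.

**Site calling.** At each position, we will divide C-to-T or G-to-A reads by total coverage. We will retain promoters whose editing exceeds that of the deaminase-only control in all three replicates.

**Motif fitting.** We will extract equal-length windows around the retained edits, merge overlapping windows, and search them for an enriched motif against intergenic DNA of similar base composition. The resulting matrix will be used to score every promoter in the genome.

**Ranking.** Genome sequencing overlooks some real LasR targets even at 24 h, and the more active AID732 does not recover them all either. Unedited promoters will therefore not be used as examples of unbound DNA. We will take the highest-scoring promoters forward to gel shifts, whether or not they were edited.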